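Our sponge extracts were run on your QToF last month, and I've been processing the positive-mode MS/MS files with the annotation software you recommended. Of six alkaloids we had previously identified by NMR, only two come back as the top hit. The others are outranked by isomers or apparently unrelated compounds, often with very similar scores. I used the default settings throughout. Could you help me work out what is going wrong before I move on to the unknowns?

Most likely nothing is badly wrong. Annotation software often cannot separate alkaloid isomers by MS/MS, and sponge compounds are poorly represented in its training data. Near-identical scores are effectively ties. Unrelated hits are more fixable, so first check, for each of the four misses, whether the top hit has the right formula and whether your compound is listed at all.

If the formula is right but your compound ranks low, the default database is probably too broad. Search a natural products collection such as COCONUT or LOTUS, or a custom list from your sponge family. Add any missing structures, since the software cannot rank what it doesn't have.

If the formula is wrong, check the precursor and settings. Start at 10 ppm, tightening to 5 if your knowns support it, allow bromine and chlorine, and confirm that the monoisotopic peak was picked. Include protonated, sodiated and permanently charged forms. Import the MS1 data too, because isotope patterns constrain the formula.

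If rankings remain poor, inspect the raw spectra. Fragments that don't follow the precursor's elution suggest co-isolation, so choose cleaner scans. A dominant precursor with few fragments means too little collision energy, and we would need to reacquire at around 20, 40 and 60 eV.

Change one thing at a time, aiming for six correct formulas with the true structures among the first few hits. Tuning until all six come first risks overfitting. For the unknowns, save your six spectra and retention times as an in-house library and use GNPS molecular networking to find their relatives. Treat the software's names as candidates until a standard or NMR confirms them.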